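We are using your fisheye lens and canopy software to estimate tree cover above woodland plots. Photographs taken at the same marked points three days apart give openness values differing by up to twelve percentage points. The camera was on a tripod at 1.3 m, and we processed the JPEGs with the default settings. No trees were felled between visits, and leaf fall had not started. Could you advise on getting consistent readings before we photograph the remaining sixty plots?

The likeliest cause is a change in sky conditions combined with automatic exposure. Under a canopy, cameras tend to overexpose, washing out leaf edges and enlarging gaps by an amount that varies with the light. Default thresholding can add to this by counting sunlit leaves as sky.

To check, compare the exposure details and classified black and white images for your worst pair. Swollen gaps throughout suggest exposure, a bright patch on one side suggests sun, and similar photographs classified differently suggest thresholding. If trunks have shifted, the camera position changed.

For the remaining plots, we recommend the following:

- Photograph under even overcast, or just before sunrise or after sunset. Avoid wind and rain, and check the lens for droplets.
- Use manual mode, starting at ISO 200 and f/8. Meter open sky and expose about two stops brighter, rechecking as the light changes. Without a clearing, adjust the shutter speed until the brightest sky falls just short of the histogram's right edge.
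- Save RAW plus JPEG and bracket one stop either side, which may spare you a return visit.
- Level the lens at 1.3 m, point the top of the image north, and keep focus and zoom fixed.
- Use the same image circle, zenith angle range and automatic threshold method throughout, on the blue channel if available. Inspect each classified image against its original.

Before starting all sixty, photograph five plots spanning dense to open canopy on two separate days. Agreement within about two percentage points is a reasonable target. If you cannot wait for cloud, twilight is the best alternative, though its short window will limit the plots per session.

Your existing JPEGs may be usable after rethresholding, but foliage lost to overexposure cannot be recovered, so retake those points before leaf fall. If the trial still disagrees, send us an original pair with your camera model and processing settings.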